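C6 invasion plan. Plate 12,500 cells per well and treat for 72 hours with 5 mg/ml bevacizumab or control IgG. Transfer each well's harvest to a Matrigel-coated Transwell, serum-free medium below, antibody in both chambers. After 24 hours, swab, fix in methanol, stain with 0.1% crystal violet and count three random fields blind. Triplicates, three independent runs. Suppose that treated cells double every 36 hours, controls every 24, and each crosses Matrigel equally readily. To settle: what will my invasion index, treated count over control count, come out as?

A Transwell count reflects the number of cells loaded multiplied by the fraction that cross, plus any division during the assay. Transferring each well's whole harvest carries any growth difference straight into the count.

Over 72 hours, controls double three times to 100,000 cells, while treated cells double twice to 50,000. With equal crossing ability, the index will be about 0.5. If both keep their doubling times during the 24 hours in the insert, controls gain another 2-fold and treated cells about 1.6-fold, lowering it to about 0.4. Serum-free conditions may slow that extra growth.

Expect roughly 0.4–0.5, which would look like a 50–60% inhibition of invasion even though invasiveness is unchanged. Blinding and replication will only reproduce this bias.

Count viable cells after pretreatment and load equal numbers per insert, which should bring the index to about 0.8–1. Then correct for the remaining growth using parallel 24-hour wells in the same medium and antibody. The corrected index should be about 1.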